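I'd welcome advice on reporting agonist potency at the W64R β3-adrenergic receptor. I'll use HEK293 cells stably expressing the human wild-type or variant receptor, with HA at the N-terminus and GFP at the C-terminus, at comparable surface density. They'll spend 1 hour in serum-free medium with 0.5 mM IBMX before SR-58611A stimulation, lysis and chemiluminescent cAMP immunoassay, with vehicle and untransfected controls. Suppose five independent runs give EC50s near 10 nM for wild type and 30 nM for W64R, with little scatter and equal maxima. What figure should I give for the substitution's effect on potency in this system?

I start with the receptor as it sits in the membrane, carrying HA outside and GFP inside. Could those tags alter binding or coupling? The agonist binds within the transmembrane bundle, away from the short HA tag, while GFP could modestly affect coupling or trafficking. But both receptors carry the same tags, so to create this shift they would have to impair the variant about three times more than the wild type. Residue 64 lies at the cytoplasmic end of the first helix, so I can't exclude an interaction, but nothing here suggests one, and the question concerns this tagged system anyway.

Next I follow the cells through their hour without serum in IBMX. Phosphodiesterases are inhibited, basal cAMP drifts upwards, and protein kinase A may become somewhat more active. Would the receptors still be responsive when the agonist arrives? They should be, because they have not yet seen agonist, and the β3 receptor lacks the main phosphorylation sites that rapidly desensitise the β2 receptor. Both lines undergo the same mild wait, and the vehicle wells would expose a substantial difference in basal activity.

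Once SR-58611A arrives, cAMP accumulates until lysis, and the EC50 depends on receptor reserve as well as affinity. Having fewer receptors could shift the curve without lowering its maximum, but that would take roughly a threefold deficit, which the comparable surface densities argue against. The equal maxima don't prove equal coupling efficiency, so I wouldn't assign the shift specifically to binding.

I would report that W64R makes SR-58611A about threefold less potent for cAMP accumulation in these HEK293 cells, with EC50 rising from about 10 to 30 nM and no change in maximum response. That is a fall in pEC50 from 8.00 to 7.52, or about 0.48 log units, with the confidence interval calculated from the five within-run log differences.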